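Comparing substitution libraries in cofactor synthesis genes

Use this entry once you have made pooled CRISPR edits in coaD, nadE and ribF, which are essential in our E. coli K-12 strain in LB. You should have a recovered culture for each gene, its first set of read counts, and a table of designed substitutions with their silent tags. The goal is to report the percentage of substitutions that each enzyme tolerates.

1. Use synonymous edits in the first counts to estimate coverage. Do not score tolerance yet, because defective variants outlast recovery and exaggerate it by a different amount for each gene.
2. Grow overnight, save generation zero and start three cultures. Stay at or below OD600 0.5 to maintain exponential growth, and transfer about 1,000 edited cells per variant to limit chance losses.
3. Collect at 5, 10 and 15 generations, summing log2(final OD/starting OD), so that libraries are compared after equal growth.
4. Graph the proportion of edits under about ten reads at similar depth per variant. Continue until all three curves have largely flattened. This is the decisive check, since 15 generations may not suit every gene.
5. At that shared endpoint, divide substitutions present by those designed, requiring silent tags to suppress sequencing errors. Record the decline since recovery to show the early excess.
6. Flag steadily declining survivors, because longer growth also removes viable slow variants.
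7. Compare independent libraries and rebuild surviving catalytic mutants, because persistence alone does not prove function.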